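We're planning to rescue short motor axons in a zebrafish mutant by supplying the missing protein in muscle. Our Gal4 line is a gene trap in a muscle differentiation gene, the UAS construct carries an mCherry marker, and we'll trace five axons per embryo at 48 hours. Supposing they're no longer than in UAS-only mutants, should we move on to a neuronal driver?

Best answer: Your groups differ in the supply route as well as the thing supplied, and a route can change a system without delivering anything. Feed acid and base into a shallow well to switch a surfactant, and vortices appear even with a surfactant ingredient left out, possibly through buoyancy. You discover that only by running the feeds without it.

Your route is a trap that may disable one copy of a muscle gene. Healthy carriers wouldn't prove it harmless in mutants. In flies, the lethal insertion repo-GAL4 worsens an overlong mutant nerve cord, adding nearly half its length, probably by disrupting its host gene. Your trap might similarly shorten axons, cancelling a real benefit and sending you to the wrong tissue.

Test that first. Cross to obtain mutant siblings with one trap copy, with and without the rescue construct, and compare axon lengths using each embryo's mean. Include trap-free mutants to estimate the driver's own effect. If muscle expression helps, axons should be longer than in the trap-only mutants, even if they merely match your original controls.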